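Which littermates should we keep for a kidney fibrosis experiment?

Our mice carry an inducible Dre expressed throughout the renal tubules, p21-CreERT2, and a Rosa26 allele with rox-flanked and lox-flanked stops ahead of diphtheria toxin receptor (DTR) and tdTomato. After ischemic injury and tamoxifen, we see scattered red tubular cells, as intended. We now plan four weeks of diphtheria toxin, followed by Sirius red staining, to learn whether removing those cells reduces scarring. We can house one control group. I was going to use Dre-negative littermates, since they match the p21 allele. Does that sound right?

Your Dre is active throughout the tubules, while your target is only a scattering of cells. After tamoxifen, much of the epithelium will have just the lox-flanked stop keeping DTR off. If that stop allows slight read-through, weeks of toxin could injure ordinary tubular cells and cause scarring. Dre-negative mice keep the rox stop and escape this damage. Against them, helpful ablation would look weaker, and neutral ablation could look harmful.

**Keep the littermates with tubular Dre and the DTR allele, without p21-CreERT2, and give them both tamoxifen and toxin.** I would proceed as follows.

1. List the cells that each driver alone leaves behind one stop. Unintended killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population, which is your tubules.
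2. Match the ischemia, tamoxifen and toxin schedules exactly. Omitting either drug from the controls hides the damage.
3. Pilot the whole course in uninjured Dre/DTR mice, giving tamoxifen to all and toxin to half. Measure a tubular injury marker such as KIM-1, cell death and collagen. Dark tubules are no reassurance, because very little receptor can sensitize a cell.
4. Choose the shortest course that depletes your target with little background injury. Revalidate before going past four weeks, and change systems if the background approaches the benefit you expect.
5. Score collagen by region as well as overall. Be suspicious of scarring outside the usual ischemic pattern that occurs only in Dre/DTR carriers.
6. If space opens up, add p21-CreERT2/DTR mice and mice with both drivers but no DTR. Otherwise, report that the p21 allele and Cre effects are unmatched.

The evidence for this artifact is thin and comes from liver, and read-through is only a proposed explanation. Your pilot will show whether it matters in kidney.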